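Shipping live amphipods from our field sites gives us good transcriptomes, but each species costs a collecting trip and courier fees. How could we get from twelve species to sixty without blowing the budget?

Stop shipping them alive. Preserve them in RNAlater at the site, so that one trip can cover many species and colleagues can collect for you by ordinary post.

Cut each animal open, since the cuticle slows penetration, and put pieces under 5 mm thick in about ten volumes of solution. Refrigerate overnight, then store at -20 °C. Samples generally tolerate a week at room temperature or a month refrigerated. Compare preserved and live material from one familiar species first, then batch the libraries at 20 to 30 million read pairs each. Keep an ethanol voucher from every collection.

Specimens already in 95% ethanol might save you trips. Spiders stored this way for years at room temperature can still give good coding sequences, probably because dehydration slows RNA breakdown. Amphipods are less certain, so pilot a few spares, including the oldest, with whole-body TRIzol extraction and low-input amplified cDNA libraries, and compare BUSCO recovery with your live material.

If that fails and the goal is a phylogeny, target capture also avoids collecting. Use your twelve transcriptomes to design baits for 500 to 1,000 single-copy genes, then apply them to ethanol-preserved specimens from museums and colleagues, avoiding formalin-fixed lots. Budget very roughly $100 to $200 per sample plus a few thousand for baits, and pilot eight species, including the most distant. The existing transcriptomes go straight into the same matrix. Low-coverage genome sequencing is less dependable because many amphipod genomes are huge.

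For expression work or gene discovery, stay with RNA, and use fresh or RNAlater material, handled identically, for any expression comparison. Before planning trips, search the NCBI Sequence Read Archive, as some of your missing 48 species may already be there.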